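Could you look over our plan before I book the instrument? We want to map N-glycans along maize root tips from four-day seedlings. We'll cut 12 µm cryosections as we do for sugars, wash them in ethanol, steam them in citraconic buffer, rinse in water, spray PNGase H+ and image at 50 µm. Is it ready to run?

Not quite. You're carrying a preparation from a dry assay into one with several baths and a digestion. Targets that nothing anchors can wash off, and those left behind may dry beyond an enzyme's reach. One of these probably explains why frozen soybean nodule sections can yield no N-glycans. I suspect the same risk for your root glycoproteins, which would look falsely scarce.

Default to formalin fixation and paraffin embedding for plant glycan imaging. Fix the tips in 10% formalin for 24 hours, embed, and cut at 7 µm. After dewaxing and rehydrating, steam for 30 minutes near pH 3. Then drop your water rinse and dry the slides directly, because PNGase H+ works best near pH 2.6. Results differ between labs, so first image one frozen and one paraffin section, looking for xylosylated and core-fucosylated glycans in each.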